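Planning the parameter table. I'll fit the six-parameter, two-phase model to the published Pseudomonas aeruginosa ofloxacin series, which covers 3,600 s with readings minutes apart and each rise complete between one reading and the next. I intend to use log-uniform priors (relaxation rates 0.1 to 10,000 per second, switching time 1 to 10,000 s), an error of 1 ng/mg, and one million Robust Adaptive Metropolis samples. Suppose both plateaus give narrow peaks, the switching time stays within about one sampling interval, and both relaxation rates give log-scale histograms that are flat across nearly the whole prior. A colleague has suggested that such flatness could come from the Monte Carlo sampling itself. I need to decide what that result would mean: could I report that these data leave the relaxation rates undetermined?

I'll first work out what the likelihood should look like regardless of the sampler. The slowest permitted rate, 0.1 per second, has a time constant of 10 s. That rise is about 99.75% complete after one minute and effectively finished after two. With readings minutes apart, almost every permitted rate predicts the same observations. The posterior should therefore reproduce the prior, which is flat on a log scale. A small departure near the slow end is possible when the switch falls just before a reading.

Could the sampling produce that flatness anyway? A poorly mixing chain usually gives lumpy or restricted coverage, rather than an even spread over five decades. A chain ignoring the likelihood would return the priors for everything, whereas this one locates both plateaus and the switch. For my colleague's explanation to matter, the sampler would have to conceal a real preference among rates, and the arithmetic leaves almost none to conceal. Fixing each rate at successive decades and refitting the other parameters would demonstrate this without Monte Carlo sampling.

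I also wonder whether the assumed 1 ng/mg error matches the real measurement error, since it doesn't cancel out of posterior widths. Changing it severalfold would alter the plateau intervals and perhaps the slowest edge of the rate distributions. Across the remaining range, the predictions differ by far less than any plausible error.

So yes, I would report both relaxation rates as undetermined by these data within the prior range of 0.1 to 10,000 per second. I would tabulate the plateaus with intervals, bracket the switching time, and omit rate medians, which would merely reflect the prior. The data show only that each rise finishes within a sampling interval, and measuring the rates would require readings during the rises.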